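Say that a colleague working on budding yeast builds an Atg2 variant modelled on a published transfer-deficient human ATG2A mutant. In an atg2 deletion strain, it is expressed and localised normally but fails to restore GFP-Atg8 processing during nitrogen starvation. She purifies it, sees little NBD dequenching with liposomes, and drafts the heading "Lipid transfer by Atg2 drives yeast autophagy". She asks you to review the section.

The heading needs one more measurement. Low dequenching can result from a failure to tether liposomes, and nothing in the section tests tethering. Hands-on experience with the human mutants is that they tend to lose tethering in vitro along with transfer. Whether yeast equivalents do is unknown, which is a reason to check hers.

She should repeat the liposome assay with variant, wild-type Atg2 and a no-protein blank side by side, at a few concentrations around 250 nM. In each well, she should read absorbance at 405 nm as well as NBD fluorescence. Wells with protein but no liposomes will show whether aggregation contributes to the absorbance.

If the variant brings liposomes together as well as wild type does, the failed complementation supports a transfer requirement. If both signals are down, she should check the protein's quality and repeat. Until she sees normal tethering, she should use the heading "An Atg2 variant fails to support autophagy" and explain that lost transfer fits the data, while defective tethering has not been excluded.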